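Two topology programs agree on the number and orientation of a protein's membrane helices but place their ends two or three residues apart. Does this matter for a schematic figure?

No, a difference of two or three residues is normal and does not matter for a schematic. The figure needs to convey the number of helices, their order and which side each loop faces, and your programs agree on those. Helix ends are inherently fuzzy because the membrane boundary is gradual and helices often continue beyond it, so even assignments from experimental structures differ by this much.

To draw it:

1. Use one program's boundaries throughout, which is easier to describe and reproduce than an average.
2. Label the two sides of the membrane and both termini, and number the helices. Equal-sized cylinders are fine.
3. Call the topology predicted in the legend, name the program and version, and add that a second program gave the same topology with boundaries within three residues.

The exact ends only matter if you highlight a particular residue at the edge of a helix. In that case, draw it at the membrane interface and describe it as near the predicted boundary.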